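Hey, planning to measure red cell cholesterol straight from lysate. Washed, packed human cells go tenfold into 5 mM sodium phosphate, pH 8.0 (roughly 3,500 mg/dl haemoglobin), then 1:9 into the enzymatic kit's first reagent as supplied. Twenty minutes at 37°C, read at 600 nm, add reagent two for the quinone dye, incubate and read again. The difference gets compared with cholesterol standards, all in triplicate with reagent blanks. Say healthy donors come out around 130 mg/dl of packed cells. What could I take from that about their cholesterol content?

The size of the cholesterol signal needs comparing with the haemoglobin around it. A value of 130 mg/dl in packed cells means 13 mg/dl in the lysate, or about 34 µM in the first reagent. The same mixture contains about 350 mg/dl haemoglobin, or 220 µM haem. After the second reagent, the dye might contribute roughly 0.2 to 0.5 absorbance units over a 1 cm path.

Subtracting the first reading, with a volume correction, removes haemoglobin only if its colour stays constant. Nothing here ensures that. Oxyhaemoglobin can oxidise in warm, detergent-containing reagents, and methaemoglobin absorbs several times more strongly at 600 nm. Complete conversion would add roughly 0.3 to 0.4 units, so even a fifth converting between readings could add about 15 to 40% to the apparent cholesterol. Twenty minutes in the first reagent does not guarantee that conversion has finished. Neither standards nor reagent blanks contain haemoglobin, so any drift is counted as cholesterol.

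There is also a route to under-reading. The dye depends on hydrogen peroxide, which red cell catalase and haemoglobin can consume in competition with the kit's peroxidase. The loss depends on the formulation, but this sample has far more haemolysate per unit of cholesterol than serum kits are designed to tolerate.

Although 130 mg/dl is close to the expected content, it cannot yet be taken as an accurate measurement. It probably combines cholesterol dye with changing haemoglobin colour, possibly offset by peroxide loss. Running lysate through both steps without cholesterol oxidase would reveal the drift, and a cholesterol spike would test recovery. Pretreating the lysate with SDS and nitrite should convert haemoglobin to a stable oxidised form before the first reading. That version should be checked against solvent extracts of the same cells, or the cholesterol measured in extracts directly.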